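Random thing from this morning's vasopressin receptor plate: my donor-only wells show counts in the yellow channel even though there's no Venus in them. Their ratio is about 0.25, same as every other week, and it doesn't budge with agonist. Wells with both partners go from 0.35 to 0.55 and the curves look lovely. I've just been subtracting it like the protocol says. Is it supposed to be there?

Yes, it's supposed to be there. Luciferase emission is broad, and its long-wavelength tail passes through the yellow filter even without Venus. A steady 0.25 that ignores agonist is just what a donor-only control should give.

Subtracting it is right, so your net BRET goes from 0.10 to 0.30, an agonist response of 0.20. Keep those wells on each plate, since the value depends on the substrate, filters and detector settings, and a sudden shift is a handy warning that one of them has changed.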